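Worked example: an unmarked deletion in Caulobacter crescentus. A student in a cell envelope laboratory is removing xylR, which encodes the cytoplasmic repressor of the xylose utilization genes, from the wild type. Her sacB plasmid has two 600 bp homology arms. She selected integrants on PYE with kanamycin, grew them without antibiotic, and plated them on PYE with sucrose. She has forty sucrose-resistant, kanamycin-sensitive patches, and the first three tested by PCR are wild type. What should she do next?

She should test more of the patches she already has.

Wild-type colonies sometimes call for a different response. When the target protects the envelope or maintains osmotic balance, the construction medium may prevent recovery of the mutant. OpgH depletion strains, for example, should be built in M2G with inducer, because construction can fail in low-osmolarity PYE even though the finished strains grow well there when induced. Extra screening is then unlikely to help.

Here, however, the target regulates sugar catabolism and the parent is wild type. Nothing connects this deletion to envelope protection, so PYE is suitable.

Equal arms predict that about half of the excisions will leave the deletion. The chance of drawing three independent wild-type colonies is 0.5^3, or one in eight, which is ordinary bad luck. She should bring the total to about 24, using primers outside the arms and parental DNA as a control. She can then streak a clone that gives the shorter product on PYE, sequence across the junction, and freeze it.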